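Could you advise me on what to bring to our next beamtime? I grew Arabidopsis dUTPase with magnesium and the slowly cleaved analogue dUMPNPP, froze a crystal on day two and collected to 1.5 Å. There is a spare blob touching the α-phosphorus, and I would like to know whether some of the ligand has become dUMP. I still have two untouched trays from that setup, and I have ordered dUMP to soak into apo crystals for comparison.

Your untouched trays should supply the product model. Let them age without extra analogue, and freeze crystals at intervals. Choose those whose omit maps retain the monophosphate but lack both outer phosphates, build dUMP from that density, and refine it alongside substrate in your day-two data, with occupancies summing to one.

dUMP generated there can stay as inversion left it, even after magnesium and the leaving group disappear. Purchased dUMP may settle differently, miss your blob and falsely suggest an intermediate. This is known from just one enzyme, so keep the soak as a check.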